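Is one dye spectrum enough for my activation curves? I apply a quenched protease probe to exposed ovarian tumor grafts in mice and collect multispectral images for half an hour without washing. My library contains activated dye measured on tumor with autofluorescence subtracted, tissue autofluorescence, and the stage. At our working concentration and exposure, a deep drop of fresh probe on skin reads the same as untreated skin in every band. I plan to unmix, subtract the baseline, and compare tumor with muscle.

Yes, that plan is suitable. A second probe spectrum is useful when intact probe gives off its own distinguishable glow, which would otherwise be mistaken for activation. Your deep drop adds nothing detectable to skin, so even pooled intact probe contributes no light worth separating. An extra component would only fit noise.

Unmix with your three references and nonnegative weights. Sum the dye signal in each region, subtract its pre-probe value, divide by treated area, and plot the time course. Include the usual inhibitor control to establish that the increase depends on the enzyme.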